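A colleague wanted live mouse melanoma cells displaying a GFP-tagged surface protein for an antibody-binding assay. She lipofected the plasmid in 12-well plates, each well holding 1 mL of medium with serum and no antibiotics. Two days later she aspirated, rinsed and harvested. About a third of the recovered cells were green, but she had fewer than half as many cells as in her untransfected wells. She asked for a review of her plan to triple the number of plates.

Using gentle medium and adding plates is the customary response, but it leaves the cause of the loss untouched. Lipofection can trigger caspase-dependent apoptosis even with serum present, and aspirating the medium discards the evidence. Blocking caspases from the outset may substantially increase both the number of survivors and the share that express the protein. She should run one pilot before expanding.

1. Prepare the pan-caspase inhibitor Q-VD-OPh at 50 mM in DMSO.
2. Add 2 µL to each 1 mL well 20 minutes before transfection. This gives 100 µM inhibitor and 0.2% DMSO.
3. Add the complexes to that same medium and leave the inhibitor in until harvest at 48 hours. Supplement any fresh medium as well. Early, continuous exposure is the essential change, because cells that have already died cannot be recovered.
4. Run triplicates against transfections given matched DMSO, with untransfected cells alongside. Include 10 and 30 µM, and adopt the lowest dose giving the full benefit.
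5. Save the medium and rinse, and combine them with the attached cells. Count the pool and measure dye exclusion and GFP.
6. Compare yields, calculated as total cells × viable fraction × GFP-positive fraction among viable cells.
7. Check for less cleaved PARP or fewer cells with sub-G1 DNA content to verify that apoptosis was suppressed.

Support for this approach is narrow and comes from human cancer lines, so the pilot must decide whether it suits her mouse cells. Little will be gained if they die independently of caspases. Antibody binding is a reasonable application, provided that the target does not depend on caspase activity. She should not reuse these cells to test whether the antibody induces apoptosis, and she should treat signaling measurements cautiously, since surviving cells may remain stressed.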